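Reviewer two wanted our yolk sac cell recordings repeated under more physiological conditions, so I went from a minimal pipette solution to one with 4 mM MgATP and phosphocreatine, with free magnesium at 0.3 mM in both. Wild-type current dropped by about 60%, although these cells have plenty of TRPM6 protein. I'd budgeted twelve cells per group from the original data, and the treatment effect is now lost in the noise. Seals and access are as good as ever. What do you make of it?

My best bet is real inhibition by MgATP, which suppresses native TRPM6/7 current even at fixed free magnesium. Overexpressed heteromers can be insensitive, but native TRPM6 gives only partial protection. As a starting estimate, expect half the current to go at around 3 mM, so your 60% drop at 4 mM is about right and doesn't mean TRPM6 is missing. A mixture of heteromers and TRPM7 homomers could explain the partial protection, but the reason is unsettled.

The next possibility is that free magnesium is higher than intended. On its own, 4 mM MgATP gives roughly 0.5 mM, so recalculate with every ligand included, or measure it with an indicator. Less likely is the phosphocreatine, whose salt adds sodium and osmoles, so check the final pH and osmolarity.

To separate these, interleave a few cells each with minimal solution, MgATP alone and phosphocreatine alone, matching free magnesium. If MgATP is responsible, TRPM6-deficient cells, if you have them, should be suppressed even more strongly, which would show that TRPM6 is giving partial protection.

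Twelve cells is probably too few now, because leak and noise take a larger share of a smaller current. If the effect shrank proportionally and the absolute scatter stayed the same, you'd need about six times as many, so recalculate from the new variance. Recording before and after treatment in each cell would help if the treatment acts quickly. Otherwise, 2 mM MgATP is a defensible additional condition, at the low end of the cytosolic range. It should keep roughly two thirds of the original current, but check that in your cells. Report the 4 mM result with its confidence interval either way, because the effect may truly be smaller under physiological conditions.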